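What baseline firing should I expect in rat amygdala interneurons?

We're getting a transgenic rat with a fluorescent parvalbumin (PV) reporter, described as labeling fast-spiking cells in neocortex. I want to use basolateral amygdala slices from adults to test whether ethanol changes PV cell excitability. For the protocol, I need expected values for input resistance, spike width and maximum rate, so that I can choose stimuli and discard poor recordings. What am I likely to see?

Most people would copy the line's neocortical numbers and discard whatever falls outside them. Your cells may well be fast-spiking, but if they aren't, that rule would throw away healthy recordings and hide the difference.

The problem is known in young G42 mice. Their labeled cells are fast-spiking in neocortex, yet in anterior piriform cortex they have roughly seven times the resistance, spikes nearly three times as wide and a third of the maximum rate. Those figures don't predict adult rat amygdala, but they show a risk worth checking.

1. Cut slices containing both amygdala and neocortex, so that animal, solutions and handling are shared.

2. Patch about five fluorescent cells in each area at the same temperature. Start with small currents, and judge quality by seal, access and stability.

3. Calculate input resistance as voltage change divided by current for a small hyperpolarizing step. Measure spike width as your reference does, then increase the current until firing rate stops rising.

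4. Compare both groups with the published values. This is the deciding step. If both match, use those values. If both are off, investigate your technique, the animals' age or the line. If only the amygdala is off, base stimuli and acceptance limits on your own data.

5. In that last case, stain for PV. Positive reporter cells suggest a local PV variant. Negative ones beside well-stained neighbors could be another type, immature or too faintly stained to detect.

6. Even if the firing matches, compare density and firing with PV-Cre-labeled cells in rat amygdala. A reporter can behave as advertised and still miss much of its class. In mouse piriform cortex, the somatostatin reporter GIN keeps its regular spiking, although most somatostatin-Cre cells in layer 3 are fast-spiking.

Schedule the ten pilot cells first, and write the ethanol protocol's baseline ranges once you have them.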